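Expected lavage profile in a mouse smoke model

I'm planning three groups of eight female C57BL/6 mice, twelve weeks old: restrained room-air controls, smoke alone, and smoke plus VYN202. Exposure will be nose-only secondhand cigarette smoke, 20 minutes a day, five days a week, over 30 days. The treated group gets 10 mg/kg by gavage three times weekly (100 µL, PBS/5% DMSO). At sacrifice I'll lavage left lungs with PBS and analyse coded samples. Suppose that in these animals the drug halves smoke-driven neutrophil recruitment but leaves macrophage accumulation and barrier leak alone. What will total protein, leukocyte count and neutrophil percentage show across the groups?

Lavage was developed in larger lungs and adapted to rodents, and it relies on open airways, consistent fluid recovery and inflammatory cells that wash free. Your mice should have all three, since a month of brief smoke exposure is unlikely to cause enough remodelling to trap fluid. Using only the left lung lowers the yield similarly in every group.

Only your treated mice receive gavage and DMSO, which could affect inflammation. However, each dose contains 5 µL of DMSO, roughly 0.3 g/kg, given orally three times a week. That is unlikely to mimic or cancel a twofold change in lung neutrophils, although giving the other groups vehicle would make attribution cleaner.

The cell mixture matters more for what you will see. Mild smoke exposure usually leaves lavage dominated by macrophages, so halving neutrophils barely moves the total. As a rough illustration, 90,000 macrophages and 10,000 neutrophils would become 90,000 and 5,000. The total falls by 5%, while neutrophils fall from 10% to 5.3%. Neutrophils would have to make up 40% of cells for the total to fall by even a fifth.

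You should therefore expect total protein to be low in air controls and similarly raised in both smoke groups. Leukocyte counts will also be raised in both, with a small reduction on VYN202 that you probably won't resolve with eight mice. Neutrophil percentage will be near zero in controls, highest with smoke alone, and slightly more than half the smoke value with treatment. Report absolute neutrophil counts too, as they show the halving directly.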